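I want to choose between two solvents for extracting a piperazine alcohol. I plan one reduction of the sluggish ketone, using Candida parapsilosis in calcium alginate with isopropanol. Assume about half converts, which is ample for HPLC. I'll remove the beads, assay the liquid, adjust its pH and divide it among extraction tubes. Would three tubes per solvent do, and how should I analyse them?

A slow reaction inside a support chosen by habit does give me pause, because the support's ingredients can affect how much product forms. With this yeast, fresh zinc-gelled beads can push difficult ketones well beyond what calcium achieves.

To mislead you, though, that effect would have to enter the quantity you compare. All your tubes come from one liquid, after the beads are gone, and you will know how much alcohol each received. Any shortfall in conversion is common to both solvents and drops out of the recovery calculation.

Make the calcium beads as planned. Three independent extractions per solvent are reasonable for finding a practically useful difference. Divide the alcohol in each extract by the amount that entered that tube, and report the difference in mean recovery with its confidence interval.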